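A hairpin adapter on a sequencing library must be cut open before the DNA will amplify well. The enzyme mix USER II cuts free adapter readily, yet cuts little product in a finished, heated ligation until that product is purified. Some unidentified leftover probably inhibits it. Any sample can bring along substances that hinder its next reaction.

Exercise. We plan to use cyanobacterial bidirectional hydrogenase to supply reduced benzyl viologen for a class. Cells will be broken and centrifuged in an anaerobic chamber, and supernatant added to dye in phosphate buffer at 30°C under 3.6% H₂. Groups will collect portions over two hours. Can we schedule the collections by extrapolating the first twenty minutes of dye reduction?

Solution. This enzyme, too, must work amid everything left from the preceding step, and such company can depress a reaction. The supernatant corresponds to the unpurified ligation, probably carrying small inhibitors or residual oxygen. In this system, reduction can stop after about thirty minutes despite anoxic handling, so later groups would receive far less than predicted.

Desalt the supernatant on a column equilibrated with anoxic buffer. Unlike the library, it needs more than cleanup, since desalted extract still fades after about 100 minutes. Dilute it to 0.5 mg/mL protein with fresh reduced glutathione at 2.5 mM. Expect roughly twice the untreated maximal rate, with over half of that persisting at two hours. Then set the collection times from a full trace of the treated extract.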